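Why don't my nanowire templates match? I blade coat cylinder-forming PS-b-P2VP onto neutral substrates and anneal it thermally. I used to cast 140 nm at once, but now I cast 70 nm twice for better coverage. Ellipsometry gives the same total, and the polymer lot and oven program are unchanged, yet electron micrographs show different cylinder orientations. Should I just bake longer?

Longer baking may not help. Your coats may each form domains before they blend, which slows diffusion and can preserve their early orientation. That explanation is inferred from PS-b-PMMA, so test it for your polymer.

Anneal one 70 nm coat and use it as your starting model. If its cylinders are vertical, predict that two layers will align and join vertically. Then section both 140 nm preparations after short and full anneals. A difference that appears early and stays suggests trapping, in which case you should specify pass count in your recipe.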